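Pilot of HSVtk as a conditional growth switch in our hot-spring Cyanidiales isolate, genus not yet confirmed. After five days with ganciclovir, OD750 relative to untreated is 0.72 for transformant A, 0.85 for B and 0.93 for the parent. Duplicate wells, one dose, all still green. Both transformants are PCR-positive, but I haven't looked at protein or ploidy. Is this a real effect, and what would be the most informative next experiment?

It may be real, but this pilot doesn't establish it. Relative to the parent, A is down about 23% and B about 9%. Duplicate wells can differ by that much, especially with evaporation at high temperature, and even A is far from a useful switch. Green cultures tell you little, because arrested cells can keep their pigment.

Next, run a ganciclovir dose response on A, B and the parent. Try zero and 0.3, 1, 3 and 10 times your current dose, as solubility allows, with three independent cultures each. Include a second HSVtk substrate, 5-fluoro-2′-deoxyuridine (5-FdU), because ganciclovir works in Galdieria but only weakly in Cyanidiococcus, where 5-FdU kills HSVtk cells. The dose for your isolate is uncertain, so try twofold steps around 10 µg/mL. Match the solvent and check the pH, particularly with an alkaline stock. Start exponential cells at an OD750 of about 0.05, fill the edge wells with water, and compare growth rates over 10 to 14 days. Finally, wash the cells and regrow them without drug to distinguish reversible arrest from killing.

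A real effect will widen the gap from the parent as the dose rises. If all three decline together, you are seeing general toxicity. If only 5-FdU separates them, the drug was the problem. If the transformants plateau at partial inhibition with both drugs, suspect weak expression or a mixed population, so reclone and check expression by western blot or RT-qPCR. Ploidy matters less, since one active copy should confer sensitivity.

Meanwhile, sequence rbcL to settle the genus. That will guide the choice of drug and, if expression is weak, help you choose a strong native promoter and suitable codon usage.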